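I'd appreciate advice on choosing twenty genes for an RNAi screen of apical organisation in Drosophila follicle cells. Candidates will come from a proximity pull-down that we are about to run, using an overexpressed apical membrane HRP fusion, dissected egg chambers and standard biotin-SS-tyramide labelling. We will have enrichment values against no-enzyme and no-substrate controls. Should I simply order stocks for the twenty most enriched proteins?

The choice that matters most comes before the ranking. Standard labelling, meaning 500 µM for a minute, deposits biotin mostly in the follicle basement membrane despite an apical bait. Those distant proteins could be strongly enriched over both controls, sending you into months of crosses on the wrong candidates.

First, lower the substrate to 10 µM, preincubate for 30 minutes, and run the reaction for one minute in 1 mM hydrogen peroxide. Quenching a 500 µM reaction at 15 seconds also makes the label predominantly apical.

Next, set aside some chambers for bait and biotin staining. Require blank controls and mainly apical biotin in unsaturated stacks spanning the epithelium. Titrate further if necessary, and again if you switch construct or move to whole ovaries.

Then run the pull-down and rank by enrichment. The milder reaction corrects where the label appears, but its effect on the specificity of a protein list isn't established, so confirm the location of leading hits independently. Order your twenty stocks from that shortlist.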